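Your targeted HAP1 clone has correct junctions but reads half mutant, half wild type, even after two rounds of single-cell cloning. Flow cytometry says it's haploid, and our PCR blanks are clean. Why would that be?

Most likely you are reading two copies of the sequence and have edited only one. Flow cytometry cannot see a small duplicated region, and recloning won't separate copies in the same cell.

1. Your gene may be disomic. HAP1 carries a second copy of about 30 Mb of chromosome 15, roughly 61 to 89 Mb, inserted into chromosome 19. If your gene lies there, retarget the remaining allele or use eHAP cells, which lack this duplication.
2. Your primers may also amplify a pseudogene or paralog. The clone could then be fine, and you just need primers in unique intronic sequence.
3. The donor may have integrated by a single crossover, leaving mutant and wild-type copies in tandem with plausible junctions, or added a random copy. Targeting may also have duplicated a region extending well beyond the homology arms, keeping a normal copy beside the edited one. Picking another clone is usually the quickest fix.

Check the coordinates and run the primers through Primer-BLAST first. Then sequence a product spanning the whole edit, with both primers outside the homology arms, and run a vector backbone PCR. A purely mutant read points to co-amplification, although a large tandem insertion can fail to amplify. A duplication that includes both primer sites would still read mixed, with the expected product size, and need not contain any backbone.

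If it remains unclear, measure copy number by ddPCR in the clone and parental cells, using an assay that counts both normal and mutant copies and a reference outside chromosome 15. Two copies in both means the duplication was already there, while a gain in the clone implicates targeting.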